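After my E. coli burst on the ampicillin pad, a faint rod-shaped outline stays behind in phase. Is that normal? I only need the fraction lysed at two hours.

Yes, that's normal. The faint outline is a ghost, the emptied envelope of the cell. Ampicillin weakens the wall enough for it to give way at one spot, but much of the rest survives and holds its rod shape. The cytoplasm that made the cell dark in phase has leaked out, and the pad keeps the remains in place.

Count those ghosts as lysed. Cells that are still phase-dark count as unlysed, even if they are long, bulging or rounded. Some of those may be unable to recover, so call your result the fraction lysed rather than the fraction killed.

If you have a movie, mark the cells present in the first frame and divide the number that have lysed by two hours by that starting count. Ghosts can fade or drift, so counting only what is visible at the end tends to underestimate lysis. If a cell divides before bursting, use a consistent rule, such as following one daughter chosen at random. If you're only taking stills, photograph the same fields at the start and at two hours so that you can match the cells up.

About 100 to 200 well-separated cells across several fields is plenty for each pad, ideally repeated with three independent cultures. Choose the fields at the start, away from the pad's drying edges, and leave out anything that was already a ghost. Keep the focus and exposure consistent, and if software does the counting, check a field by eye, since it can mistake an outline for an intact cell.

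For the occasional half-faded cell, step back through the frames and look for a sudden loss of contrast, which marks lysis. You don't need a stain or any change to your pads for this measurement.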